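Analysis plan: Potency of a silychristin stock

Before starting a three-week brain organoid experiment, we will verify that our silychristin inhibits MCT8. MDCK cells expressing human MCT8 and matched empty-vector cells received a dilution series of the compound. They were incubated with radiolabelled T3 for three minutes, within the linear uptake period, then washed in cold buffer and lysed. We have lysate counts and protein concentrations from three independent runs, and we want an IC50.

An IC50 taken hastily as half the raw counts would wrongly include uptake unrelated to MCT8. We will normalise counts to protein, subtract matched empty-vector values, express the remainder relative to vehicle and fit a four-parameter logistic curve for each run.

Signal direction becomes misleading when blockade is inferred from organoid transcripts, which can rise after weeks of silychristin plus T3. That situation calls for measuring depletion from the medium. Our three-minute assay measures hormone entry itself, so we will read lower counts as inhibition and report the geometric mean IC50.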